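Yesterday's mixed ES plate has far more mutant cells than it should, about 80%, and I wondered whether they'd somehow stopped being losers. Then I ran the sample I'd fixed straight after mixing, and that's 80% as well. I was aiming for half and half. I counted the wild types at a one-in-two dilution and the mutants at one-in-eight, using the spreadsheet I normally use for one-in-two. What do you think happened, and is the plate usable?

The spreadsheet almost certainly explains it. It multiplied your mutant count by two instead of eight, so you underestimated their concentration fourfold and added four times too many. That gives four mutants per wild type, or exactly 80%. Check the dilution factor in the saved sheet to confirm.

There's no sign that they've stopped being losers. They started at 80%, and little change after only a day or so is unsurprising, as elimination usually takes a few days of differentiation.

I wouldn't use the plate as a 50:50 replicate. If you pipetted the calculated volumes, it also received 2.5 times the intended total cell number, and both ratio and density affect competition. Any mutant-only wells made from that count got four times too many cells, while the wild-type-only wells should be fine.

If you have wells left, you can keep them as an 80:20 pilot, feeding daily and comparing the mutant to wild-type ratio with your fixed starting sample. A drop would be encouraging, but no change would be inconclusive with so few wild-type neighbours and such crowding. Dense cultures can protect losers, probably by using up the proline needed to eliminate them. That doesn't hold in every lab, so check it with 50:50 wells at both densities before blaming crowding.

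Set up a fresh plate with its own monoculture controls, and give the spreadsheet a dilution box for each line that starts blank. Keep taking that day-zero sample, and if the cytometer is free, run it before plating so you can correct the mix.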